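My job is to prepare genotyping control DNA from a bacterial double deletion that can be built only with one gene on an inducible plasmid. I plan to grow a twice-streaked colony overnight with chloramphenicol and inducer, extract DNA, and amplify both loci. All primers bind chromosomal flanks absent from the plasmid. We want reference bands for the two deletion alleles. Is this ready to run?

A mixed culture could give confusing bands, but two rounds of streaking should have dealt with that.

The strain does still carry its construction plasmid, which it may no longer need. If I were studying life without both proteins, that would matter. Even uninduced, the spare gene could soften the phenotype, and the drug and plasmid burden could distort it further.

Those physiological effects may well be present in my overnight culture, and with inducer there will certainly be protein. However, I am measuring the distance between two primer sites on the chromosome. Protein levels cannot change that distance, and the plasmid has no sites from which to give a competing product. A plasmid-free derivative would yield the same bands. The plan is ready, and I will inoculate tonight.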